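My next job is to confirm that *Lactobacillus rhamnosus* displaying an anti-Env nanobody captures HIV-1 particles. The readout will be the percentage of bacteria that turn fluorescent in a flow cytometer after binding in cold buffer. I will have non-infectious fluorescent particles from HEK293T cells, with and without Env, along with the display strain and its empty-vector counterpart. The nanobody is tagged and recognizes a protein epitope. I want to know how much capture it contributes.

I should measure capture as display minus empty-vector signal, using Env-bearing particles on both, and put 50 mM methyl-α-D-mannopyranoside in every binding tube.

The tempting alternative is to subtract the Env-deleted reading on display cells. That assumes removing Env leaves ordinary stickiness unchanged. In fact, Env-deleted particles label about three times as many empty-vector bacteria as Env-bearing ones, and they adhere about equally to both strains. I would be throwing away roughly half of my capture.

The sugar brings that sticking down about four- to sixfold and preserves Env-bearing binding to display cells. If bacterial mannose-binding lectins are responsible, as seems likely, it works by competing for them. It does nothing to reduce Env-bearing binding to empty-vector cells, so I should expect no wider gap between my strains. It also pushes the Env-deleted reading below the real background, where subtracting it would flatter the nanobody.

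At the bench, I need to do the following.

1. I will match the two stocks by p24 capsid content.
2. I will make PBS with 2% BSA and 9.7 mg/mL sugar.
3. I will set up all four pairings of strain and particle, with 3 × 10⁷ bacteria and 2.5–20 µL of matched stock per tube, keeping doses equal across each comparison.
4. I will incubate for 4–5 hours at 4 °C, wash, fix and record the percentage of fluorescent bacteria.
5. I will stain a separate aliquot for the tag. Fewer than half the cells may carry the nanobody, and I need that figure to judge a modest percentage fairly.
6. I will subtract the empty-vector percentage from the display percentage for Env-bearing particles at each dose.

The Env-deleted tubes stay in to show whether binding requires Env. The number I hand back as nanobody-dependent capture will be the difference from step 6.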